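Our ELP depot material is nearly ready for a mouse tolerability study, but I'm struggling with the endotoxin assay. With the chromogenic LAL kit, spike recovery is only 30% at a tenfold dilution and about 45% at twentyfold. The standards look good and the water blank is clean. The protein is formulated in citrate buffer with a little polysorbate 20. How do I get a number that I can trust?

Citrate is probably inhibiting the assay by chelating magnesium. Try 1:40, 1:80 and 1:160 in endotoxin-free water and in a kit-compatible magnesium buffer, staying within your maximum valid dilution (sample endotoxin limit divided by assay sensitivity). Look for 50 to 200% recovery and agreeing corrected results at two dilutions. Include an unspiked sample without lysate, since ELP clouding at 37°C adds absorbance.

Citrate with polysorbate can also mask endotoxin over time, which dilution won't reliably reverse. Spike undiluted product and water, then compare recovery immediately and over several days. If product recovery falls, test the protein before formulation and the buffer ingredients separately, or change buffer.

The usual limit of 5 EU/kg allows just 0.1 EU per dose for a 20 g mouse.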